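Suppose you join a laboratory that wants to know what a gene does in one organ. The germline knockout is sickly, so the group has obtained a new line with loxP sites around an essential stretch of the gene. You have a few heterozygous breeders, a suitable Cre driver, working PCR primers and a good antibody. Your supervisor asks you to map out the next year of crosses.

Your first cross should contain no Cre at all. Those inserted sequences sit in every cell, and although they are usually harmless, they can wreck splicing or transcription. Comparing floxed mice with and without Cre hides that damage, because both groups share it. Remember Atf4 allele MGI:4360510, where a cassette disrupts the donor site after the first exon. The evidence is narrow, but regard its homozygotes as knockouts until your own testing says otherwise.

So read the sequence across your insertions, paying attention to every splice site. Then mate the heterozygotes, see whether a quarter of the weaned pups are homozygous, and look for the knockout's ailments.

Now comes the measurement that counts most. Take your organ from homozygotes and true wild-type littermates, under conditions that switch the protein on, and confirm those conditions with an unrelated marker. Two blank lanes tell you nothing. Subtract background, adjust for loading, and express the homozygote signal as a fraction of wild type.

If it falls within normal variation, the animals are well and Cre abolishes the protein, breed your cohorts. Reduced expression means a hypomorph, which always needs wild-type controls. Absent expression means finding another allele or using targeted knockdown.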